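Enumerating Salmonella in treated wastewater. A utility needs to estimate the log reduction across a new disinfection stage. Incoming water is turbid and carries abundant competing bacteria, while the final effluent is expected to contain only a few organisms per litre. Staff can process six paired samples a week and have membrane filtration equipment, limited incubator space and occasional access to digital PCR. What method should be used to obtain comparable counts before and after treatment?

Use a culture-based most probable number (MPN) method at both points, with identical enrichment and confirmation but different sample volumes. It copes with turbidity and competitors, and lets injured cells recover. Digital PCR also counts killed cells, so it would understate the reduction.

1. Collect pairs offset by the stage's contact time, taking about 500 mL of influent and 5 L of effluent. Quench any oxidant with thiosulphate, chill, and process the same day, ideally within six hours.

2. For influent, inoculate triplicate 10, 1, 0.1 and 0.01 mL portions directly into buffered peptone water, using double strength for the 10 mL portions. Add 100 mL portions if counts prove low.

3. For effluent, filter triplicate 1 L, 100 mL and 10 mL portions through 0.45 µm membranes and immerse each in 50 mL of peptone. If a membrane clogs, use several and pool them for that portion.

4. Incubate at 36 °C for about 18 hours, transfer 0.1 mL into 10 mL of RVS for 24 hours at 41.5 °C, then streak on XLD and chromogenic agar and confirm suspect colonies.

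5. Subtract log effluent MPN per litre from log influent MPN per litre for each pair, and report the mean with a confidence interval. An entirely negative effluent series means less than about 0.3 MPN per litre, so treat that reduction as a "greater than" value.

6. Spike both waters periodically to check recovery, since unequal losses bias the result.

Six pairs means about 126 enrichments weekly, so split them into two batches and use stackable bags. Spend the first week finding the right volumes, then aim for about 20 pairs across different flows.

Selective broths can miss surface water Salmonella that is still culturable from the peptone, a loss healthy spikes may not reveal. Whether that happens with effluent is uncertain, so in the first week also streak the 1 L peptones directly onto XLT-4. If that adds confirmed positives, include direct plates for all portions at both points throughout.

If effluent is usually negative, concentrate 10 to 50 L by ultrafiltration. If influent counts are too low to demonstrate the required reduction, add E. coli as a supporting process indicator.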